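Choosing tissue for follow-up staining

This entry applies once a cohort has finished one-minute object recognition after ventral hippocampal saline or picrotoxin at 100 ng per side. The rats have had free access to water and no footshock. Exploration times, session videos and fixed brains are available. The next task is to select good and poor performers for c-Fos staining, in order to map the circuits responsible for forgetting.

The detail to notice is ventral picrotoxin. Even at 100 ng, below the published "subconvulsive" 150 ng, most unstressed rats may show seizure signs. Seizures themselves induce c-Fos, so selecting by performance could map seizure spread.

1. Rescore videos first for wet dog shakes, facial twitching, wild running, clonus and lost posture, because their onset at 5–30 minutes overlaps testing. Only electrophysiology excludes nonconvulsive seizures.
2. Apply predefined exclusions for convulsions or exploration below 5 seconds in either phase. Milder signs survive this filter, so report all signs and check whether poor performers show more.
3. Compare sampling and line crossings across treatments, since poor exposure mimics forgetting.
4. Compare (novel − familiar)/(novel + familiar) and each object's raw time, because reduced novel exploration may reflect salience.
5. Plan counterbalanced muscimol tests and keep dorsal sections, as one-minute recognition can require that region.
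6. Stain for forgetting only if the deficit persists without signs or reduced sampling. Otherwise, pilot lower doses. Evidence across laboratories is mixed, so confirm tolerability locally.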